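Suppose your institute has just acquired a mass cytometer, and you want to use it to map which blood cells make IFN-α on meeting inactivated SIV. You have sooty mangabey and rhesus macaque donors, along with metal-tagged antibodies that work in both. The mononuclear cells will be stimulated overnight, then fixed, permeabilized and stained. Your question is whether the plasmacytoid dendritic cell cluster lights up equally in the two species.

Metal tags, like fluorochromes, reveal only the cytokine still inside a cell. So stop secretion with brefeldin A about 2 hours after adding virus. Induction is already strong by then in both species, but mangabeys wind down sooner. Wait until hour eight, and much of their interferon has escaped into the medium, while macaque cells are still making more. Your map would show a dark cluster where there had been a brief, vigorous response. Culture the blood promptly, too. A few hours' wait may weaken mangabey cells, although that evidence is thin.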